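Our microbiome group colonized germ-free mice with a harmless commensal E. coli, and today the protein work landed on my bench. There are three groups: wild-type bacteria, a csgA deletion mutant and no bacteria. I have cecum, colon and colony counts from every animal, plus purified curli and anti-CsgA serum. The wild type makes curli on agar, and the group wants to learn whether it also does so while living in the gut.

I need to book the lyophilizer for three days. One exposure to formic acid usually breaks up curli from agar, but in intestinal samples it can leave practically everything stuck in the well. I would see no monomer and wrongly conclude that the strain makes no curli in mice. Repeating the entire acid and drying sequence is what releases the subunits.

1. I'll grind each organ under liquid nitrogen, including the cecum because it often gives stronger bands.
2. I'll boil 50 mg of powder for 10 minutes in 500 µL SDS sample buffer, centrifuge for 5 minutes at 25,000 × g and give the pellet two 500 µL water washes.
3. Working in the hood, I'll disperse it in 500 µL of 90% formic acid, freeze everything at −80°C for an hour and lyophilize for 24 hours on acid-compatible equipment.
4. I'll do step 3 a second and a third time, using new acid.
5. I'll take up the residue in 50 µL of 1× sample buffer, spin for 2 minutes at 25,000 × g and load 20 µL of supernatant straight away, unboiled, on a 12% gel with a 5% stack.
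6. I'll transfer with the stack and wells intact, then probe for monomer at 15–17 kDa and dimer at double that, beside acid-treated purified curli.

Anything showing signal only in the well gets more rounds before I score it. A good standard can't reassure me, since purified fibers may fall apart more easily. Mutant and germ-free tissues get identical handling to reveal nonspecific staining, including in the wells. I'll read negatives against colony counts across several mice.

This approach rests on limited, qualitative Salmonella evidence and is untested for E. coli, so three rounds may not finish the job. I'll first give equal aliquots zero, one and three rounds and see whether signal moves from well to bands.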